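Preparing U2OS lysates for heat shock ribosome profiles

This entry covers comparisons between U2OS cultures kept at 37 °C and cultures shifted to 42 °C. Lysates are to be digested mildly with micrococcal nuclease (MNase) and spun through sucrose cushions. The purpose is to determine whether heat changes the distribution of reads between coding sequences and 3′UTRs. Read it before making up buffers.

1. Do not add salt as a wash. With mild MNase, 350 mM gives a higher 3′UTR share than 100 mM, approaching a fifth or more of mRNA reads. Heavier digestion decreases it.
2. Verify this here, because results depend on the lab. Sequence duplicate mild digests (100 U, 40 minutes) at both salts and heavy digests (600 U, 2.5 hours) at 350 mM.
3. Adopt lower salt or heavier digestion if its reduction exceeds duplicate scatter, since that gives you control of the share.
4. Keep salt, detergent and digestion identical for heated and control cultures, so preparation cannot mimic a heat response.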